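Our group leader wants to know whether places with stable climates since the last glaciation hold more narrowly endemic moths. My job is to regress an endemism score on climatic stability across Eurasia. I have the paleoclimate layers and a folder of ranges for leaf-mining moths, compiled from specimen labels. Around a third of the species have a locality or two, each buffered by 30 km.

Before fitting anything, I need a response variable I can believe. Most of those buffered moths probably range well beyond their labels, so summing inverse areas would put spikes wherever lepidopterists have worked. If they preferred famous mountain refugia, their travel habits could produce the very relationship we are testing.

I'll score equal-area cells with the sum of 1/(range area + c), leaving no species out. My first c will be 60,000 km². Some twenty buffers' worth sounds heavy, but anything near a single buffer would leave the spikes dominant.

Nobody has established that number for these moths, so I'll also map 0, 5,000, 15,000, 30,000 and 120,000 km². I'll settle on the least damping that subdues isolated collecting spots while sparing small centers with solid documentation, and I'll decide before looking at the climate relationship.

Some effort bias will survive, so smoothed record density goes into the regression, with allowance for spatial autocorrelation. If stability matters only at the small constants, I can't claim that it explains endemism.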